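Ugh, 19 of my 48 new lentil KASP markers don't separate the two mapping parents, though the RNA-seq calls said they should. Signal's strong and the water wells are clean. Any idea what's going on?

Most likely those 19 calls are false SNPs or involve paralogues. See where the parents cluster, ideally beside a 1:1 mix of their DNA.

1. If both look homozygous, suspect thin coverage or mismapped reads. Choose replacements with at least ten reads per parent and no mixed calls. Prefer a different transcript, since other SNPs on the same one may rest on the same misleading reads.

2. If both look heterozygous, the primers probably amplify two copies. BLAST against the lentil genome and make the common primer copy-specific.

3. If the reads are convincing and the hit is unique, your parent plants may differ from those sequenced. Run about 20 progeny, and keep any marker that segregates.

Sanger sequence three or four failures in both parents before reordering. If the SNP is really there, redesign from the opposite strand.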